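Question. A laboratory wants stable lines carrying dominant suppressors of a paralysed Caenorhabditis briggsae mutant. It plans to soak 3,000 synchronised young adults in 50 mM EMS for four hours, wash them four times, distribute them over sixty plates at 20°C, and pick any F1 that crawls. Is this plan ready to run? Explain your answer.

Model answer. Few cell divisions separate the treatment from the embryos that will be judged. Chemical damage need not be miscopied at the first replication, so a mutation may arise in only part of an embryo. Its appearance is then a poor guide to its gametes.

Here, an F1 might crawl because its muscles or neurons carry a suppressor that its germline lacks. The screen would yield many candidates but few lines. This is probably why most dominant candidates from EMS-treated C. elegans adults fail to transmit. In C. briggsae it remains a suspicion.

The plan should therefore be revised to treat young larvae, around L2, whose germ cells have many divisions ahead. Time the first molt on a pilot plate by the pause in pumping and movement, and treat after it. To settle the suspicion, include an adult batch, score every fertile candidate's F2, and compare stages by independent heritable lines per treated parent, counting one line per plate.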